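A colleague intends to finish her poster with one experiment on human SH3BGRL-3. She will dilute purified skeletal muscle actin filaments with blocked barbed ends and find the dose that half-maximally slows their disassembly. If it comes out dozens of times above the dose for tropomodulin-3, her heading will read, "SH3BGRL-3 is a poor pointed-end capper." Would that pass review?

The heading would be misleading. On this actin, SH3BGRL-3 inhibits pointed-end growth with roughly a hundredth or less of the dose that slows disassembly. Tropomodulin-3 has no such gap, so their ranking reverses, for reasons that remain uncertain.

She should also titrate each protein, from low nanomolar upward, onto seed filaments with capped barbed ends, add pyrene-labeled monomers, and divide the initial fluorescence slopes by the slope without test protein. Approve the poster once it gives half-maximal doses for both growth and disassembly, under a heading that fits both.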